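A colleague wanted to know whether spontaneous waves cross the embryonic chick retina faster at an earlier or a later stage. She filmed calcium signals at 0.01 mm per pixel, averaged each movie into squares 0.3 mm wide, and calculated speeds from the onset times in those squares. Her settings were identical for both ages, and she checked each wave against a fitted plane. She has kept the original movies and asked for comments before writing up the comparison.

Return to the original movies and measure how each age's speed changes with square size. Begin at the finest scale with reliable onsets, then coarsen through, for example, 0.02, 0.05, 0.1, and 0.3 mm. Detect onsets and group them into waves afresh each time, because coarsening also changes which waves are found. Calculate local speed as 1/|∇T|, where T is onset time. Calculate planarity as ‖Σu‖/Σ‖u‖, where u are the optical-flow vectors of the phase at onset. Plot both against square size, along with wave counts and intervals.

This matters because one age may have more ragged fronts. A large square blends gradients with different directions into a shorter average, which reads as a higher speed. Identical settings can thus inflate one age more and even swap the ranking. Her plane fits cannot reveal this, since the blending itself makes fronts look planar.

She can claim a ranking that survives toward the smallest squares, preferably with a second onset detector too. Crossing curves should be reported as scale dependence. No safe spacing can be borrowed from other tissue, so her own curves must decide.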